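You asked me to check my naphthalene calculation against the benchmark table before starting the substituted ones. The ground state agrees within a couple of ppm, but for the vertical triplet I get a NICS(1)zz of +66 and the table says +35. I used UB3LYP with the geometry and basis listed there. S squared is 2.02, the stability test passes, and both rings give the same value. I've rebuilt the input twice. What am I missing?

You probably aren't missing anything in the input. My best bet is that the table uses full π space CASSCF, and you are seeing UB3LYP's tendency to overestimate paratropicity in small acene triplets. I should have mentioned that when I asked for the comparison. The paramagnetic response is very sensitive to small orbital gaps, which depend on the amount of exact exchange, and to nondynamic correlation, which CASSCF includes. The ground state has a large gap, so it agrees. Your S squared and stability test show that the solution is well behaved, but neither tests its magnetic response.

Look at the table's footnotes first for the method and state label. Confirm that its triplet is also vertical and is the lowest one, the La state, dominated by the HOMO to LUMO excitation. Your two singly occupied orbitals should look like the ground-state HOMO and LUMO. If the table turns out to use UB3LYP too, a different state or a relaxed geometry becomes the main suspect, and we should compare against their input.

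Then keep the geometry and basis fixed and run BHandHLYP, CAM-B3LYP and UHF, recording S squared each time. These are quick jobs, and I expect the value to fall as exact exchange increases. UHF will be noticeably spin contaminated and will probably undershoot the table. Don't choose a functional just because it lands on +35. If the table is CASSCF, the direct check is a GIAO calculation in Dalton with ten electrons in ten π orbitals, using only the orbital contribution to the shielding. That method lacks most dynamic correlation, so +35 isn't exact either.

Both numbers say that triplet naphthalene is strongly antiaromatic. Once the trend is confirmed, go ahead with the substituted compounds, and report changes relative to naphthalene at the same level. Use CASSCF where affordable, and otherwise run both UB3LYP and UHF, accepting labels on which they agree. Modest values on either side of zero probably mean a nonaromatic ring. The pair is not a strict bound, and substituents may change the errors, so check one derivative with CASSCF if you can. Don't subtract 31 ppm throughout, because the offset will vary between rings. Bring me any ring below about +30 with UB3LYP, or any where the methods disagree on sign, before labeling it.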